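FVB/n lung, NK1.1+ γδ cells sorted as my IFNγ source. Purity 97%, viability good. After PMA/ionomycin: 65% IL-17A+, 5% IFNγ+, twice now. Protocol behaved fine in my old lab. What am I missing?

My best bet is the strain, especially if your old lab used B6. NK1.1 favours CD27+ IFNγ-biased γδ cells in B6, but in FVB/n it is higher on CD27-negative IL-17-biased cells, especially the Vγ6 cells abundant in lung. You have probably sorted real IL-17 producers. Purity only tells you that you collected what you gated.

To check, stain fresh lung for CD3, TCRγδ, NK1.1, CD27, CD44, CD45RB, Vγ1 and Vγ4. Stimulate an unsorted aliquot for four hours with 50 ng/ml PMA, 1 µg/ml ionomycin and brefeldin A, ideally beside B6 lung. I expect your NK1.1+ cells to be CD27-negative, CD44-high and mostly negative for both Vγ chains.

Less likely, your gate is catching background staining, which Fc block, an NK1.1 FMO and a macrophage dump should resolve. The strong IL-17 shows stimulation worked, and good IFNγ in the unsorted NK or memory CD8 cells would clear your IFNγ antibody.

For the next sort, take CD27+ γδ cells regardless of NK1.1, setting the gate with an FMO and keeping CD27-negative CD44-high cells as your comparator. CD27 only enriches, so confirm cytokines on a small aliquot, and add a CD45RB-high gate if the purity gained justifies the cells lost. Yields from lung will be low, so pool mice, or use spleen and nodes if tissue origin isn't essential. If CD27 looks dim throughout, compare digested and undigested spleen to see whether your enzymes are stripping it.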